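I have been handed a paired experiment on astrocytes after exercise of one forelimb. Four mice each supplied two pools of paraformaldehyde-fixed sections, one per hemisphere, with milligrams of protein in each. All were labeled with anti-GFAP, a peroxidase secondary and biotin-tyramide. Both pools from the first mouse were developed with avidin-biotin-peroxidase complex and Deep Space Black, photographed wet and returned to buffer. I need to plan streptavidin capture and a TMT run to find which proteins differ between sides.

The two black pools make up a whole pair, a quarter of my animals. Shelving them for fear of avidin or precipitate would be expensive. The confidence interval's half-width is t × s/√n, where s is the standard deviation of paired differences, so three pairs instead of four widens a 95% interval by over half.

Tissue stained this way remains usable after hot SDS, probably because avidin denatures while the covalently attached biotin stays put. I will keep all eight pools and sonicate each in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, then heat at 99 °C for an hour. After clarifying, equalizing input, reducing and alkylating, I will dilute to 2% SDS, capture, wash, digest and randomize channels.

The evidence is limited, so I still need to check that first mouse. Its total signal before normalization and its position in PCA and a clustered heatmap should fit the other animals. Only a consistent shift beyond their scatter would make me reconsider, and pairing already cancels any shift shared by both sides.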